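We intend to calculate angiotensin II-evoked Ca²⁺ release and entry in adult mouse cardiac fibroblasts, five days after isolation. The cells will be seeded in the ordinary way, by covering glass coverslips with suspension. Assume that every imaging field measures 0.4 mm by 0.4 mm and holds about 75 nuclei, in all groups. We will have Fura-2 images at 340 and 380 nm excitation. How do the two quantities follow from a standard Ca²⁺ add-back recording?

Cytosolic Ca²⁺ can rise from two sources, internal stores and the bath. The calculation follows from making them available one after the other.

First, consider the cells producing the signal. When these fibroblasts grow sparsely on glass, they are myofibroblast-like at day 5, release less Ca²⁺ to angiotensin II and give no measurable entry. Cultures above about 300 cells/mm² do show entry. Here, each field covers 0.4 × 0.4 = 0.16 mm², and 75/0.16 is about 470 cells/mm² in every group. The ordinary seeding therefore serves as it is.

Second, turn fluorescence into a Ca²⁺ signal. After at least 24 hours with 0.01% bovine serum albumin in place of serum, load the cells for 30 minutes at room temperature with 5 µM Fura-2 AM. Binding Ca²⁺ makes the dye brighter under 340 nm excitation and dimmer under 380 nm. Both intensities scale with the amount of dye, so dividing them cancels that factor. With F as a cell's intensity and B as background,

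R = (F₃₄₀ − B₃₄₀)/(F₃₈₀ − B₃₈₀).

Third, remove the external source. In Ca²⁺-free solution with 300 µM EGTA, record a baseline R₀, then apply 100 nM angiotensin II and find the peak R₁. The bath supplies essentially no Ca²⁺, so this rise comes from the stores:

Release = R₁ − R₀.

Fourth, return the external source. Let the transient settle to a level R₂, restore 2 mM Ca²⁺ and find the new peak R₃. Only the bath Ca²⁺ has changed, so this rise reflects net influx:

Entry = R₃ − R₂.

Subtracting R₂ keeps any remaining elevation from the first phase out of the second measurement.

Seed the coverslips as planned, compute both differences for each cell, and summarize them by preparation to compare the groups.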